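An immunologist would assume that dendritic cells given no antigen display none. Yet I read that a T cell receptor recognising a self protein can respond strongly to unfed cells, probably because they display pieces of their own copy. Feeding them more adds little, and a good receptor gets discarded.

Microbiologists meet something similar with casamino acids, a protein digest used to enrich media. It can deliver iron to bacteria, so cultures given no iron carrier thrive and a useful carrier looks useless. In both cases, the control seems to have its own supply of the treatment.

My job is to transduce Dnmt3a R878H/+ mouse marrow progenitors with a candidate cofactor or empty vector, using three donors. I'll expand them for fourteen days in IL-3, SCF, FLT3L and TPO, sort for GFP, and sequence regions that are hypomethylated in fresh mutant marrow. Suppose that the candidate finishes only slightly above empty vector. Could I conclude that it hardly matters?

I'd be adding methylating activity to cells that have some already, since R878H is dominant-negative but leaves residual function. That enzyme is my equivalent of the self protein or the digest, and empty vector is my unfed culture. Such cells partly remethylate over two weeks, probably because cytokine culture keeps DNMT3A high. A small gap could therefore mean that little was left to repair.

I can't copy the microbiologists and simply drop the source. Dnmt3a-null controls barely move, but a cofactor would have no enzyme to assist.

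So I couldn't dismiss the candidate yet. I'll score the same regions in fresh mutant marrow, fresh wild type (W) and the day-fourteen control (C), with wild-type DNMT3A as a positive control. If culture closes half the deficit, a cautious guess, I need about four times the replicates that fresh marrow would suggest. I'll judge the candidate by its share of the remaining gap, (treated − C)/(W − C).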